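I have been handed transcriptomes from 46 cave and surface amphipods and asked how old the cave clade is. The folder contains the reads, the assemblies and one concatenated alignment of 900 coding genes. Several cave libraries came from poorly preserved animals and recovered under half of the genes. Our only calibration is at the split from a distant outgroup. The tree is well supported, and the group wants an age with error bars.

The age will be roughly calibration age × crown depth / calibrated node depth, with depths in substitutions per site. Fragmentary transcripts could distort the numerator, and misaligned outgroups the denominator, without changing any relationships. Bootstrapping would carry those distortions into every replicate, so I need to rebuild the matrix.

I will reproduce the existing alignment and add a codon-aware one. From each, I will keep samples with at least 15%, 50% or 80% of genes, protecting those that define the two nodes. All six versions get new branch lengths, cross-validated smoothing and bootstrap dating in treePL under the same calibration.

If intervals fail to overlap, I will compare depth ratios, inspect outgroups and long tips, and change one step at a time on shared taxa. I will then vary the calibration and clock model for the youngest, oldest and best-quality versions.

The group will get every estimate, led by the sensitivity range. Shifts of tens of percent are possible, but evidence on their frequency is thin, so only these runs can tell me about amphipods.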